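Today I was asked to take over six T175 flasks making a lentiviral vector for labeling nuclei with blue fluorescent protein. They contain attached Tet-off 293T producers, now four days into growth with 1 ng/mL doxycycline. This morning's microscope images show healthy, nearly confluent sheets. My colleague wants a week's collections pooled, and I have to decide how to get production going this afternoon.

I should just drain each flask and slowly add 35 mL of warm, doxycycline-free complete medium, with no rinse between. If half a milliliter remains, that dilutes the drug about seventyfold, and tomorrow's change, which I'll discard, takes it lower still. Washing would add little and tends to make the week's pool smaller and less predictable, probably by unsettling these loosely anchored sheets. I'll collect daily from 48 hours. How much this gains is poorly established, so I'd need matched rinsed flasks before quoting a figure.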